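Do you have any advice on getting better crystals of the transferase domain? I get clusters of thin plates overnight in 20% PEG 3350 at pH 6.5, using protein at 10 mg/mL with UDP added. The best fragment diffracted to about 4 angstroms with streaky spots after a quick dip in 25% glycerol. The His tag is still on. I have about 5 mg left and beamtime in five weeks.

I'd slow the growth and microseed, and check the cryoprotection, since that dip could explain the streaks.

- Crush a cluster and seed serial dilutions into 12 to 18% PEG 3350, pH 6 to 7, with 5 to 7 mg/mL protein. Keep the UDP, and try 5 mM magnesium or manganese if it's metal dependent.
- Grow some with 5 to 10% glycerol, then raise it stepwise to 20% in mother liquor containing UDP. Mount single plates.
- Cleave the tag from about 2 mg if you can, and seed that into a sparse matrix screen for a chunkier form.

If possible, shoot one plate at room temperature first. Sharp spots implicate cooling, while streaks suggest stacked plates or disorder. Reserve 1 mg for repeats, and freeze by week four.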